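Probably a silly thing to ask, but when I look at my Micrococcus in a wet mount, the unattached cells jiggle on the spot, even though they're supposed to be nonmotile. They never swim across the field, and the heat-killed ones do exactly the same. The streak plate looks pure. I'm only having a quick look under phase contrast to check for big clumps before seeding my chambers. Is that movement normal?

Yes, that's perfectly normal. You're seeing Brownian motion: cells that small are jostled by the surrounding water molecules, so they jiggle whether alive or dead, just as your heat-killed ones do. Swimming cells would travel many cell lengths in definite directions.

Go ahead and seed your chambers. Pairs, tetrads and small clusters are normal for Micrococcus. If you see big clumps, vortex briefly, let them settle for a few minutes and seed from the upper suspension.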